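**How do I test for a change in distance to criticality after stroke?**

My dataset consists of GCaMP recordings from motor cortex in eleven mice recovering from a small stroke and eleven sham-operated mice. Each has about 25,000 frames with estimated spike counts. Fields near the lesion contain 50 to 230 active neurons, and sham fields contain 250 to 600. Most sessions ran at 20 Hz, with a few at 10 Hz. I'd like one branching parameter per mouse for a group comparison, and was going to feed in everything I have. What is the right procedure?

**Best answer:** Feeding in everything could make the stroke group look less critical even if its dynamics were unchanged. The standard estimator, multistep regression, is protected against spikes going missing at random. You instead observe particular neurons, with their spikes accumulated frame by frame, and those two features together drag m down. Expect serious error below around 100 neurons.

Start with the basic calculation. For population spike count A(t), find the regression slope r_k of A(t+k) on A(t) and fit r_k = b·m^k. All mice should share a span of lags several autocorrelation times long, where τ = −Δt/ln(m) and Δt is the time between frames.

Then weed out nonstationary sessions. Reject any where a straight line fits better than that exponential, where allowing an offset cuts the squared residual by more than half, or where τ with and without the offset differs by more than double the smaller value. An obvious decay should not be rejected just because mean r_k misses significance.

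Now comes the essential part. Rerun each mouse on many random subsets of various sizes and plot m against neuron number. Unless these plots are flat everywhere, as can happen very near criticality, choose one number on their plateau while blinded to surgery. Something from 125 upward is plausible, but that comes from only one model, so let your plots decide.

Mice with too few neurons leave the main analysis, and you should state the losses for each group. Shrinking everybody to 50 will not solve this, as different true values of m suffer different biases.

For each remaining mouse, average repeated draws at the chosen number. Call these probable lower bounds, above all where the plots are still ascending. Put sessions on one clock with m_ref = m^(Δt_ref/Δt), which means squaring the 20 Hz values to match 10 Hz.

Finally, count matching itself lacks direct testing, so redo the comparison at several numbers, including one low enough to bring the excluded mice back. Scrambling frame order should also collapse r_k to approximately zero.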